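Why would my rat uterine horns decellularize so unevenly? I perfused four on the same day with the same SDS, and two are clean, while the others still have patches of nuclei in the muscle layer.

Most likely the SDS didn't reach all of the muscle in those two horns. Assuming you perfuse through the vessels, the usual cause is clots or air blocking small branches. Flush straight after harvest with heparinized PBS, around 10 U/mL, until the whole horn blanches, and use primed lines with a bubble trap.

Next is flow going elsewhere, through an untied branch, a nicked vessel or a cannula advanced too far. Horns sharing a pump also split the flow unequally, so give each its own channel. Less likely is estrous stage, which changes wall thickness. Suspect it if the failures were the bigger horns, especially if you perfuse through the lumen, where the muscle is reached last. Matching donors by vaginal smear helps.

Your sections are the quickest guide. Sharply bounded patches, or one bad end, suggest poor flow, while nuclei at a similar depth all the way round suggest too little time for that thickness. On the next run, push a little dye through before the SDS to reveal leaks and unfilled regions.

Any unfixed tissue from the patchy horns may clear with another SDS cycle under agitation, followed by thorough washing and DNase. Recheck both ends and the middle, and keep those horns out of matched comparisons because they've had extra detergent.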